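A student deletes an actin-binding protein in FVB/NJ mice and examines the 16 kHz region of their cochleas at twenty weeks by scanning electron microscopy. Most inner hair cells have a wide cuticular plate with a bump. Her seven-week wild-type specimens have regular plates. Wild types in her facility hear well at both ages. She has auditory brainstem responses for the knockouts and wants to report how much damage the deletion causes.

**1. What should she do before counting?**

She should image twenty-week FVB/NJ wild types at the 16 kHz position and make them her standard. Normal inner hair cell plates in this strain can widen and form a small knob by about four months, so seven-week specimens may make ordinary cells look damaged. Good hearing at both ages does not show that the surface stayed the same. Holding the viewing angle constant, she should record apical area and knob presence separately and set her criteria from the new controls. Criteria that flag many of them are probably detecting age.

**2. Suppose both genotypes have bumps. How can she tell whether the knockout plates are diseased?**

She must see their interiors, because normal enlargement and pathological swelling can look alike from above. In radial sections viewed by transmission electron microscopy, a normal plate is dense and homogeneous, including any overhang. A diseased one may be interrupted or pushed to the cell border, with the apex protruding into the scala media.

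Confocal labeling provides a cross-check. Actin and spectrin normally fill the plate except at the former kinocilium site, and microtubules encircle it. Central gaps containing microtubules indicate remodeling. This distinction is established only up to two months, so she must verify it in her twenty-week controls.

**3. What should she finally report?**

She should give affected cells divided by cells examined, once for plates and once for bundles, and plot each fraction against the loss of response amplitude at 16 kHz. Bundle fusion or disarray may follow hearing loss even when plate swelling does not. If her controls show enlargement and knobs, these belong in her description of normal cells. That confirmation matters because the change is known from a single colony, with its size, cause and exact onset unsettled. She should not extend it to outer hair cells or other strains.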